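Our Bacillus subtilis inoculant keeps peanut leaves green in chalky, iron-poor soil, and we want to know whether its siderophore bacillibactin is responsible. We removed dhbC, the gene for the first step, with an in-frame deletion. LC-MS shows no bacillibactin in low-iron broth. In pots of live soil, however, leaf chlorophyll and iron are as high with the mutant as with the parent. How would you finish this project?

I would build an in-frame dhbF deletion in the same parent before ruling anything out. Your mutant cannot make 2,3-dihydroxybenzoate (DHB), but it keeps the enzymes that assemble DHB into bacillibactin. Other soil microbes can release DHB, so production may resume in the pots. Removing DhbF blocks assembly whatever the precursor's source.

Compare the parent and both mutants on peanuts in your live soil. In parallel, grow them in low-iron medium with and without a noninhibitory dose of DHB, measuring iron-binding activity and bacillibactin. Run solvent and cell-free DHB controls. LC-MS is essential because DHB binds iron itself.

Paler plants with dhbF alone, together with restored bacillibactin in fed dhbC but not dhbF cultures, would point to borrowed precursor. A loss with both mutants would suggest internal synthesis. No loss with either would make the strain's bacillibactin probably dispensable in this soil.

None of this is established for your soil, so complement dhbF, compare root populations, and look for both compounds around the roots. Meanwhile, report dhbC as dispensable and bacillibactin's role as unresolved.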